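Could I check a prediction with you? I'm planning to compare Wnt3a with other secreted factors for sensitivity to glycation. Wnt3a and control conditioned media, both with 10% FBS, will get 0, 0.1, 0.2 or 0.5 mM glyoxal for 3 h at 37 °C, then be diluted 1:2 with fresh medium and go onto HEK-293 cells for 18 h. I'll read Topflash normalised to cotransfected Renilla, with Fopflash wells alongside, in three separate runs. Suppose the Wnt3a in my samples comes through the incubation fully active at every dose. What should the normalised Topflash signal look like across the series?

The main thing to consider is that the glyoxal goes onto the cells along with the Wnt3a. Taking 1:2 as a twofold dilution, they will see at most 0.05, 0.1 and 0.25 mM. In principle, that could modify Frizzled or LRP5/6 and reduce signalling, which would look like damage to the ligand.

For that to matter, a substantial share of the receptors would have to be hit at functionally important residues and stay disabled. Glyoxal is mostly hydrated in water and modifies proteins fairly slowly. The serum proteins and free amino acids offer millimolar concentrations of competing groups, both during the preincubation and afterwards. Some free glyoxal will remain, but the cells detoxify it through the glyoxalase system and reductases, and they replace their receptors over the 18 hours. It would also be surprising for the receptors to be disabled by a diluted dose that had left the ligand intact, although their exposure is longer. I would expect little effect.

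Residual glyoxal could also stress the cells and shift reporter expression. Substantial toxicity in serum-containing cultures generally takes concentrations nearer the millimolar range, so any effect should be small and confined to your top dose. Renilla normalisation will absorb much of a general drop in expression, while raw Renilla and Fopflash will show whether anything unusual is happening.

If Wnt3a remains fully active, normalised Topflash should therefore be essentially flat across the series, with every Wnt3a sample showing about the same induction as the 0 mM sample incubated alongside it. Control medium should stay at baseline, and Fopflash should stay low throughout. A clear, dose-dependent fall with steady Renilla would argue against your supposition. If you see one, you can confirm where glyoxal acts by adding it to mock-incubated Wnt3a medium just as it goes onto the cells.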